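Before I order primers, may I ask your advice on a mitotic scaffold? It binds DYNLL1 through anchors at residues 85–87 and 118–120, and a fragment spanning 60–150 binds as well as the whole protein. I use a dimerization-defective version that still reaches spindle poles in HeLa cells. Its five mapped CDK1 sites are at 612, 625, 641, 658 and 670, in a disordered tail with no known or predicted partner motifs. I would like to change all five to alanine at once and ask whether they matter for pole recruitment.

Go ahead with the five-alanine construct. Wholesale substitution causes trouble when a site falls within the stretch a partner holds, which for DYNLL1 includes about five residues ahead of the anchor. Alanines there can weaken binding directly, especially harming a protein that has lost another means of assembly. Your nearest site is almost 500 residues beyond the second anchor, well outside the fragment that accounts for binding, and the tail has no other recognised motif. None of the sites needs to be held back.

1. Introduce all five changes into your dimerization-defective parent and sequence the complete coding region.

2. Express the parent and mutant with the same tag at similar, preferably near-endogenous, levels. Deplete the endogenous protein, using constructs resistant to the depletion, and confirm by immunoblot that both products are full length.

3. Check that the mutant has lost the mitotic phosphorylation, using a phosphate-affinity gel or mass spectrometry. Substantial remaining phosphorylation could mean that your map missed sites.

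4. Image cells at the same mitotic stage with an independent pole marker and identical acquisition settings. Measure background-corrected pole intensity relative to cytoplasmic intensity, with sample identities hidden.

5. Repeat in independent experiments and compare the two constructs using experiments as the replicates.

6. If recruitment falls, see whether brief CDK1 inhibition affects the parent similarly, taking care to image before the cells leave mitosis. Then restore sites individually or in groups to find which ones matter.

If recruitment is normal, report that these five sites are dispensable for pole localization under your conditions. If it drops despite equal expression, report that the sites contribute, with a matching inhibitor effect supporting phosphorylation as the reason.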